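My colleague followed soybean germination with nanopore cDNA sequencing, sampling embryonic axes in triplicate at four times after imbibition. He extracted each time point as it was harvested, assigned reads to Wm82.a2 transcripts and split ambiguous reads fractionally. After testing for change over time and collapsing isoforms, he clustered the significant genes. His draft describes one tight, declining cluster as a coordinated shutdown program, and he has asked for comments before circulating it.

Counts like these come from cDNA made from mRNA along with some residual rRNA, whose share can vary between preparations. On any sequencer, those reads can land on the dozens of rDNA segments that Wm82.a2 calls genes. A falling rRNA share would then create a tight, declining cluster. Fractional assignment only spreads the difference among copies, and collapsing isoforms leaves separate loci in place.

Before naming a program, he should align the reference transcripts to nuclear and organellar rRNAs, taking about 90% identity over 100 bases as a starting threshold. He should state how many members of each cluster match, then remove all matching models and redo normalization, testing and clustering. Genes for ribosomal proteins are true mRNA genes and should be kept under their own heading.

How much this matters for nanopore data is uncertain. Plotting rRNA reads over total reads for each library will show whether the cluster follows that fraction. Since time and extraction batch coincide, claiming a biological decline in rRNA would require independent measurement of unselected RNA.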